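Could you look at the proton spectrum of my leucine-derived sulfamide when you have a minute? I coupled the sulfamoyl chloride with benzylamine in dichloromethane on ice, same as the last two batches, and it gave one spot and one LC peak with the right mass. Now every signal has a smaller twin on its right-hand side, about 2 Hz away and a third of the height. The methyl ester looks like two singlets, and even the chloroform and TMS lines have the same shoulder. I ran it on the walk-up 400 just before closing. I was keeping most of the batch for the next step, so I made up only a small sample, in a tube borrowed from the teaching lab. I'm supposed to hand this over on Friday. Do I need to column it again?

Don't column it again. Chloroform and TMS have the same shoulder, so this is an uneven magnetic field, almost certainly poor shimming. An impurity or isomer could not double those lines, and your TLC and LC-MS both point to a clean compound.

These are the likely causes, in order:

1. The sample may be too short. If your small sample also had little solvent, the ends of the liquid sit near the coil and the autoshim struggles. Top it up to about 0.6 mL, or 4 to 5 cm deep, mix well and set it with the depth gauge. Around 5 to 10 mg is plenty.
2. The borrowed tube may be scratched, bent or uneven. Transfer the solution to a tube rated for 400 MHz or above, filtering through a little cotton wool to remove any particles.
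3. The autoshim may have failed or started from bad values. Load the standard shim file, then lock and shim again, or ask the facility manager if the walk-up software won't let you.

The quickest route is to fix all three at once and rerun, which takes about ten minutes. Look at TMS first. When it is a single symmetrical line, around 1 Hz wide or less at half height, the methyl ester should be one singlet as well.

If the shoulders remain, run a sample that has behaved before, or ask whether the spectra recorded around yours show the same thing. If they do, report the fault and use another instrument. Reprocessing with line broadening would only hide it, so get a fresh spectrum for Friday's handover.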